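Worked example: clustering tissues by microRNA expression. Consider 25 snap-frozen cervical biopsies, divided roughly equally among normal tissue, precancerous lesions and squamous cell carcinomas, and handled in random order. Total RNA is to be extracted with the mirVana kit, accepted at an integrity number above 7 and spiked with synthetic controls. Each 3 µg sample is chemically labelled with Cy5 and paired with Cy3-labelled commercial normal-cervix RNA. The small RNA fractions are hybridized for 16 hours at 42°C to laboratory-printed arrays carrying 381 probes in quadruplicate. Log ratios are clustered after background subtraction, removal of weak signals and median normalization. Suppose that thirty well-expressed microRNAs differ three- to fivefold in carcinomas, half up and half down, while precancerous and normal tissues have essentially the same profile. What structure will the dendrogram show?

The dendrogram will show two main branches. One will hold the eight or so carcinomas, and the other will hold the normal and precancerous samples mixed together.

Clustering joins the samples whose profiles are most alike. A three- to fivefold change is about 1.6 to 2.3 log2 units, and every carcinoma shares such shifts in thirty microRNAs that are strong enough to survive filtering. Because half rise and half fall, the median barely moves, so normalization preserves the pattern.

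Could uneven labelling or hybridization on home-printed arrays produce the branches instead? It would have to rival that signal across many probes. Cohybridizing a common reference cancels much of the variation in spot size and hybridization, quadruplicate spots average down local defects, and normalization removes overall differences in labelling. Random handling keeps what remains from lining up with diagnosis. As a rough estimate, residual noise of 0.3 log2 units over 200 retained probes gives a squared distance of about 36 between any two samples. The carcinoma signature adds about 120 to that, so technical scatter is too small to rearrange the main split.

Within the noncancerous branch, there is no consistent difference to separate precancerous from normal tissue, and the small subgroups will reflect individual variation and measurement noise. Three histological categories therefore yield two expression clusters.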